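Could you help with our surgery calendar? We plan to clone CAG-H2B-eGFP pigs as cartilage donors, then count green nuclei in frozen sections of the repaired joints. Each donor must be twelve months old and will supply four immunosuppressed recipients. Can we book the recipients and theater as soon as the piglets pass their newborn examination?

Rejection of green cells is the usual concern, but your immunosuppression already addresses that. What troubles me is using health at birth to forecast a year of heavy transgene expression. Too much of a protein with a real cellular job can take months to cause visible harm.

Your protein is a histone, and pigs making it from CAG can start life normally, then need euthanasia for neurodegeneration at three to five months, probably because of the dose. You could have recipients waiting and no donors.

Change the construct before setting dates. Knock IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, with no added promoter and with actin's coding sequence and polyadenylation signal intact. Such pigs can stay healthy and breed, and their nuclei, although about half as bright, are easily seen. Check GFP against DAPI in frozen cartilage, and book the recipients once the donors are walking normally well past five months.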